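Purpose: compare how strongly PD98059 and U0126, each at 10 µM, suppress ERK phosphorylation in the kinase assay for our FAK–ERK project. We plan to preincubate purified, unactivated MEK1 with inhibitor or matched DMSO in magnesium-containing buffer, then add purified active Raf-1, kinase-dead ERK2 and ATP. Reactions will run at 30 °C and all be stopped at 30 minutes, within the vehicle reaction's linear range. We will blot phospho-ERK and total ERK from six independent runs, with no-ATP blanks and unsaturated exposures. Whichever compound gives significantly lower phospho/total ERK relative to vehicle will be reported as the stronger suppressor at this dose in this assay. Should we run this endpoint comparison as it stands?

I first need to know whether both compounds get a fair chance to act. PD98059 mainly prevents MEK1 activation and does little against already activated enzyme. Here MEK1 starts unactivated and meets the inhibitor before Raf-1, so both it and U0126 can work.

Could the inhibitor run out? At 10 µM, it exceeds even a generous few hundred nanomolar MEK1 by tens of times. Neither compound competes directly with ATP, so adding ATP should not swamp either. PD98059 has limited aqueous solubility, but that chiefly threatens doses of several tens of micromolar.

A cascade could hide inhibition if a little active MEK1 had time to phosphorylate all the ERK2. However, the vehicle reaction is still linear at 30 minutes, and inhibited reactions will consume ERK2 and ATP more slowly. Kinase-dead ERK2 removes autophosphorylation, no-ATP blanks reveal starting signal, and unsaturated exposures protect the top of the range.

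The bottom of the range deserves a thought, since two abolished signals cannot be ranked. I expect half-inhibition at a few micromolar for PD98059 and around a tenth of a micromolar for U0126. Simple binding would then leave roughly 20 to 40% and about 1% of the activity, respectively. Those figures will shift with conditions, but U0126 reaching background would still permit a ranking, and six independent runs should resolve a gap of that order. If both reached background, no detectable difference would be a legitimate result at this dose.

Finally, the endpoint cannot separate blocked MEK1 activation from blocked catalysis, or establish relative potency across doses. The claim needs neither, because it is confined to suppression at 10 µM in this assay. I would run the comparison as it stands.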